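A stress-marker blot can look perfectly ordinary in knockout cells whose stress pathway is mildly but permanently on. From my reading, a sensitive fluorescent reporter can still detect the activity, and feedback possibly mutes the usual signs.

People facing a stressful mock interview a second time still get a racing heart, yet may no longer dwell on it afterwards, perhaps because it is familiar. In both, an output goes quiet although the provocation is still there.

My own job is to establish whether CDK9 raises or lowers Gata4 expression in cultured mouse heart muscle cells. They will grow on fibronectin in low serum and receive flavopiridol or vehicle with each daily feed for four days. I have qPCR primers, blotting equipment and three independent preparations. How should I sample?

By day four, my cells will be the chronically challenged subjects, and Gata4 the output that may have stopped responding. I could miss real regulation, though the analogy only justifies checking.

Zebrafish add a warning I couldn't have deduced: under daily flavopiridol, gata4 can fall and then overshoot, while phosphorylation of CDK9's target, polymerase II Ser2, returns to normal. In human cancer cells on other CDK inhibitors, a transcript can recover with phosphorylation still suppressed.

So neither measurement can replace the other. I'll measure Gata4 and phospho-Ser2 at three hours and daily through harvest, against matched vehicle wells, and base my answer on the first point where phosphorylation is plainly down.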